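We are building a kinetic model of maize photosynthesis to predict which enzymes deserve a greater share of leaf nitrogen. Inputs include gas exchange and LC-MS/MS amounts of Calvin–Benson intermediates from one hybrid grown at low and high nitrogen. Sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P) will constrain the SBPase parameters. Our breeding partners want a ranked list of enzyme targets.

The model will be fitted to actively cycling pools. Maize SBP totals can be several times too large for this purpose, because most of the signal may never label with ¹³CO₂. Whether it is sequestered SBP or an analytical double, internal standards leave it in. Fitting totals would make SBPase look sluggish and could wrongly promote it as a target.

1. Both nitrogen treatments will receive ambient-level ¹³CO₂ in humid air under growth conditions, since nitrogen's effect on the bias is unknown.
2. We will freeze-clamp illuminated leaves from ten seconds to sixty minutes, include unfed controls, and correct all isotopologues for natural abundance.
3. Provided that other intermediates label strongly, SBP and S7P will each be multiplied by 1 − m₀, where m₀ is that compound's plateau fraction without label. This presumes complete turnover of active material and none elsewhere.
4. We will report fits using totals, corrected amounts and no SBP constraint.

Targets supported only by total SBP will be withheld. Others remain predictions until assimilation is measured after altering the enzyme's activity.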